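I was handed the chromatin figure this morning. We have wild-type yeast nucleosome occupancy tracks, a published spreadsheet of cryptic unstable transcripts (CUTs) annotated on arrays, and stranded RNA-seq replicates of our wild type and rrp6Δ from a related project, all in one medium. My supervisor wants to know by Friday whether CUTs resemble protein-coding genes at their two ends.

Each row got into that spreadsheet because its probes looked brighter without Rrp6. Noise or cross-hybridisation could do that too, so some rows may be ordinary stable RNAs. Those tend to have a 3′ nucleosome dip, and even a fifth of the list could put one in my average. I would then report a resemblance to genes that came from mislabelling.

So the RNA-seq comes first. I'll normalise to ten million mapped reads, average replicates, and take (mutant + 1)/(wild type + 1) base by base. Rows holding roughly twofold or higher count as confirmed, and I'll see whether shifting that cutoff matters. Well-covered rows that don't rise are doubtful, although another nuclease might degrade them. Barely covered rows stay undecided.

Then I'll draw all, confirmed and unconfirmed rows as separate curves, in unscaled 500 bp windows at both ends, beside genes and stable noncoding RNAs. My answer comes from the confirmed curve. If it dips, I'll check neighbours and nuclease bias. If it's flat, I'll write "no well-defined 3′ depleted region", since variable termination could hide one.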